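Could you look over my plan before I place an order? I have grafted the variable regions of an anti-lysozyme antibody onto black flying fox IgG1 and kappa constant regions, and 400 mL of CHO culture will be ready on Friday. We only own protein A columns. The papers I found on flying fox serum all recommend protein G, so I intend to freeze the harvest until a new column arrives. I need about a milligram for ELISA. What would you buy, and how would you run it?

A serum purification reflects whatever mixture of IgG subclasses the animal makes, whereas your cells secrete just one. The serum preference need not transfer, and recombinant black flying fox IgG1 does bind protein A as well as protein G. Buy nothing yet.

Clarify Friday's harvest and load it onto protein A, staying below capacity. Wash with 25 mM Tris, 25 mM NaCl, pH 7.4, and elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise promptly and exchange into PBS.

Save the flow-through and compare its heavy chain with that in the load and eluate, since surplus light chain passes through anyway. Order protein G only if plenty of intact antibody escapes. Equal yields on the two resins have not been established, so this check matters.

Look for reduced bands near 50 and 25 kDa and a size-exclusion peak matching human IgG1, then test lysozyme binding with a secondary known to recognise your construct. If you change subclass or species, first compare its resin-contacting Fc residues with those of human IgG1.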